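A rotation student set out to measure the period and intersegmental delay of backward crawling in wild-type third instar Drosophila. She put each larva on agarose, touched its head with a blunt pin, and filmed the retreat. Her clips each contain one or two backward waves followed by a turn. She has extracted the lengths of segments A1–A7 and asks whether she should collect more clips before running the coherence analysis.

Clips like these arise because a touch is a passing stimulus, so the larva withdraws briefly and moves on. More pokes will mostly add fragments too short to define a rhythm. She needs a stimulus that persists, and a strand of dental floss tied around the thorax provides one, typically giving 3–10 successive backward waves.

She should loop a single filament over the head, snug it in front of the first abdominal denticle band until it dents the cuticle, trim it, and leave it there. The best tension is undocumented and needs piloting. If peristalsis stops, she should tie a fresh larva more loosely.

After 30 seconds on 0.8% agarose, she can film through the inverted dish for 1–2 minutes at 30 frames per second, keeping only straight runs of three or more waves. At A7's dominant frequency f, she should confirm that each segment is significantly coherent with A7, then divide its unwrapped phase in degrees by 360f. The slope of these delays against segment number gives the intersegmental delay, and the period is 1/f. Both should be labeled constriction-induced.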